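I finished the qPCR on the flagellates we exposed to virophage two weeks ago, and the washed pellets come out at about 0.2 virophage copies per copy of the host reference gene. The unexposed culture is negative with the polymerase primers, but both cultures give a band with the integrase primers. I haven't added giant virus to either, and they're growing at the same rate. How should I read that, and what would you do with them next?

The likeliest reading is that your virophage has integrated in a minority of the cells, although qPCR alone can't separate that from lingering particles. Normal growth is expected, because mavirus can integrate without a helper and stays largely silent until giant virus arrives.

The integrase band in both cultures probably comes from related endogenous elements, which are common in Cafeteria genomes. Provided your no-template control is clean, it doesn't suggest contamination. Sequence the band from the unexposed culture to check, and use the polymerase assay to track your virophage.

Don't read 0.2 as 20% of cells. With a single-copy reference in a diploid host, it means about 0.4 copies per cell, and some carriers may hold more than one. A multicopy reference such as 18S would change that estimate considerably.

I would do this next:

1. Freeze both cultures now, and keep the main lines away from giant virus.
2. Passage the exposed culture three or four times, measuring washed pellets and supernatant. A steady pellet ratio supports inheritance, whereas leftover inoculum should dilute away.
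3. Start cloning at the same time, at about 0.3 cells per well in two or three 96-well plates with food bacteria. Screen 50 or so clones with the polymerase primers. Carriers should give roughly 0.5 or more per single-copy diploid reference. Reclone the positives, and keep a few negative siblings as controls.
4. Cryopreserve several positive clones. They are your long-term virophage stock, since free mavirus-like particles may not survive freezing. Each usually captures just one variant if the inoculum was mixed.
5. Challenge replicate aliquots of positive clones with virophage-free giant virus, alongside the parent and uninfected controls. Include cells from a thawed vial before trusting the frozen stock. Look for a rise in virophage copies, then check that the filtrate propagates with fresh host and helper. Reactivation can be erratic and the first yield low, so expect to need one round of amplification at a low virophage dose. Expect the infected carriers to lyse, since the released virophage mainly protects neighbouring cells.
6. Confirm integration in your best clones with long reads spanning the junctions between host and virophage.

If the signal fades or no clones are positive, repeat with a higher virophage dose, or coinfect with a little giant virus and clone the survivors.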